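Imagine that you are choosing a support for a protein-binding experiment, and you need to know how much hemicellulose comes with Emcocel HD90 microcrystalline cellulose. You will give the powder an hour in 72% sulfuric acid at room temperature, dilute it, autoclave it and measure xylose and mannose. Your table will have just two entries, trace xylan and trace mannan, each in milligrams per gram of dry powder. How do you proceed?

Now, some of you will recognise that powder. In the one batch for which there is evidence, a one-hour swell leaves undissolved residue and glucan comes out too low. If glucan were our question, we would check for a pellet, compare recovered sugars with dry mass, and turn to ball-milling together with a four-hour swell.

But look at what goes in the table. We want xylan and mannan, and those stay roughly constant when Emcocel gets the longer treatment. It is glucose that goes up. Then look at the denominator. Had we asked for shares of total recovered sugar, missing glucose would inflate both numbers. Ours comes from the balance, so glucose never enters the calculation. Whatever makes this cellulose resist, we don't need to settle it today.

So use the ordinary one-hour swell, in triplicate, with no milling. Centrifuge and analyse the supernatant. Multiply the xylose mass by 0.88 and the mannose mass by 0.90, divide each by the dry mass, and report those two values.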